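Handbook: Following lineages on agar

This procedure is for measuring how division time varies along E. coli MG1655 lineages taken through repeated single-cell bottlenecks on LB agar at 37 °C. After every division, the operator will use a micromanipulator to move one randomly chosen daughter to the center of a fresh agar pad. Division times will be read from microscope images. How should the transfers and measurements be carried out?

Use the ordinary single-cell routine. Picking position matters when E. coli lines pass through grown colonies, where repeated center picks yield slower growth and greater stress survival than edge picks. Here, the daughters are separated at the two-cell stage. No colony interior or edge ever develops, so neither regional selection nor altered mutation in a starved center can operate. The center of the pad is merely a convenient place to find the cell.

1. Start every lineage from the same exponentially growing culture, so that all begin in a comparable state.
2. Keep the pads moist and at 37 °C, because drying and cooling change division times.
3. Record when each division finishes, since successive times define the cell cycle.
4. Choose one daughter by coin toss and move it to the center of the next pad, so that appearance does not decide which cell continues.
5. Plot division time against generation for each lineage, and report the mean and spread across lineages.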